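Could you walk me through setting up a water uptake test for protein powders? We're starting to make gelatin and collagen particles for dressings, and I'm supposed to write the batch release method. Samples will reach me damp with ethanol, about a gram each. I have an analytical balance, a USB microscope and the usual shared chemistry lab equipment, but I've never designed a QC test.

I'd measure grams of liquid retained per gram of dry powder, using a timed soak and centrifugation. Dry the samples identically, because leftover ethanol skews the weight and drying history changes wetting. Spread them thinly in a fume hood for 24 hours, ideally at 25 °C and 25% humidity, continuing until weighings several hours apart agree within 0.5%. Avoid high vacuum, which can slow the wetting of uncrosslinked gelatin even without heat. Dry a separate 200 mg at 105 °C to correct for residual moisture, then discard it, since heat alters the protein.

Weigh 50 mg into each of three preweighed 2 mL tubes. Add 1.5 mL of PBS, vortex briefly, and soak for 30 minutes at a fixed temperature, say 22 °C. Uncrosslinked gelatin dissolves at 37 °C. Spin at 2,000 g for five minutes, pipette off the free liquid and reweigh. Uptake is wet sample mass minus dry mass, divided by dry mass. Run a tube without powder to correct for clinging droplets.

If no free liquid remains, halve the powder. If collagen floats, use a prewetted cell strainer with a fixed draining time.

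Before fixing the method, try 2, 10, 30 and 120 minutes and choose a time on the plateau. A long soak can hide slow wetting, so if speed matters, keep an early point and time a 20 µL water drop soaking into the powder. Photograph the particles dry and wet to catch clumping or dissolution.

Aim for replicates within 10%, include a retained reference batch in every run, and keep limits provisional until you've tested about ten good batches.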